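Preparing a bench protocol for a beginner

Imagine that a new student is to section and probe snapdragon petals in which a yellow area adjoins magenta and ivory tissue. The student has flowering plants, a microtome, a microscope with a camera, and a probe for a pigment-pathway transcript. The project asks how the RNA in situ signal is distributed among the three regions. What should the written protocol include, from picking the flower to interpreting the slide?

Magenta and yellow pigments can remain visible in wax sections of snapdragon petals, then disappear in the course of dewaxing and in situ processing. The evidence on both counts is slender, but the precaution it calls for is cheap. A beginner who knows that these pigments are water-soluble is likely to assume that they have already washed away, and may erase the pattern without ever seeing it. The protocol should therefore contain an explicit stop between sectioning and dewaxing.

First, have the student fix, dehydrate and embed the petals by the usual procedure, orienting them so that the knife will pass through yellow, magenta and ivory tissue. The sections are then cut and mounted on numbered slides.

Second, and most importantly, the slides go under the microscope while still in wax, and any colour is photographed. A picture of the living flower serves well for the overall pattern, but it shows a curved surface. The picture in wax contains the same cells that will receive the probe.

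Third, the student sketches each slide and marks which section belongs to which image, so that it can be located again.

Fourth, the slides are dewaxed, hybridized and developed as usual, and the marked sections are photographed once more.

Add a check for any conclusion that will rest on a precise colour edge, because early extraction of faint pigment could move that edge. The student cuts one flower in two along the midline, sections one half fresh by hand, and carries the other through the same protocol as far as wax sections. With the wax intact, the limits of colour are compared at mirror-image positions, faint regions included, with allowance for thickness and shrinkage.

For routine interpretation, the student reads the signal beside the earlier photograph, using its colour as a guide to the pigmented regions. Print the instruction to look and photograph directly above the first dewaxing bath.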